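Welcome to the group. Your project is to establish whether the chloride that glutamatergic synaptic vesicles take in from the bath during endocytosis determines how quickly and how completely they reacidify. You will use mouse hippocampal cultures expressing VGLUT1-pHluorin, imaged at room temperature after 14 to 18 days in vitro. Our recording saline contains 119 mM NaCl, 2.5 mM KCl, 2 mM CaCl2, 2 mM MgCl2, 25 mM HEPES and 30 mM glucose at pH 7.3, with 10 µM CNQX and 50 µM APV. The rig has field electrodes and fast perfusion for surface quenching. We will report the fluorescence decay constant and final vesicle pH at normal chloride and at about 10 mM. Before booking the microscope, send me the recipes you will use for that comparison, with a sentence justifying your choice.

Our saline contains 129.5 mM chloride, of which 119 comes from NaCl, 2.5 from KCl and 8 from the divalent salts. Replacing just the NaCl leaves 10.5 mM, so the real decision is what goes in its place. Sucrose would also change sodium and ionic strength and compromise action potentials, so we need a sodium salt.

Gluconate is the familiar choice. It binds calcium, which could alter release and endocytosis, although we could correct that by matching free calcium. However, each vesicle will also swallow the substitute and carry it down to a typical pH of 5.5. Taking a typical pKa of 3.8, about 2% of 119 mM gluconate would become protonated there, absorbing a little over 2 mM of protons. The trapped HEPES, assuming a pKa of 7.5, absorbs about 9 mM over the same range. HEPES is present in both conditions and can stay, but gluconate would add a load only in low chloride, mostly near the endpoint we want to measure. That risks slowing late acidification in a way we would blame on chloride. Acetate would be worse because it carries protons across membranes, and glutamate is the transporter's substrate. Methanesulfonate stays essentially fully ionized at vesicular pH and binds little calcium.

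Long exposure to low chloride could also drain cytosolic chloride and shift cytosolic pH, so we should use the fast perfusion to switch shortly before stimulation. And because vesicles retrieved during a surface quench take up that solution, we should match its anions to the corresponding saline.

For normal chloride we will use 119 mM NaCl, 2.5 mM KCl, 2 mM CaCl2, 2 mM MgCl2, 25 mM HEPES, 30 mM glucose, 10 µM CNQX and 50 µM APV. For low chloride we will replace the NaCl with 119 mM sodium methanesulfonate and keep everything else, bringing both to pH 7.3 with NaOH. Each quench solution will be its parent saline with MES replacing HEPES, at pH 5.5. I am confident in choosing methanesulfonate because it lowers chloride to 10.5 mM while leaving sodium, osmolarity, free calcium and luminal buffering nearly unchanged.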